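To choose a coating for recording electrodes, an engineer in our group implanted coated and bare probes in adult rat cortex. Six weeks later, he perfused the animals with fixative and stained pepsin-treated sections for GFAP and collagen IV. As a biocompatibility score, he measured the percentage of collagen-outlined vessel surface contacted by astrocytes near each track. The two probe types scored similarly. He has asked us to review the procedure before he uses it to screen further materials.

Most people would start as he did, with a collagen mask, and then lower the threshold or close small gaps to tidy it. Neither adjustment recovers a long unstained vessel. In perfusion-fixed adult rat brain, the segments with the heaviest GFAP wrapping often have little or no collagen IV signal, despite pepsin and even without injury. His score may therefore exclude the best-covered vessels. If one probe type produces more of them, a real difference could be hidden.

His present scores should be described as applying only to collagen-positive segments, with any gaps noted in the legends. The evidence for this staining problem is limited and qualitative, so the next round should measure its effect as follows.

1. He should introduce an independent vessel label, which is the change that matters most. A cold-perfused fluorescent dextran–acrylamide cast is worth trying. Tomato lectin can miss roughly two-fifths of vessel area, and fluorescent gelatin perfusion can lower GFAP-positive area, although these cautions come from scant mouse evidence.
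2. He should establish that the label withstands processing and remains continuous in GFAP-dense tissue beside the track. He should also check its GFAP staining against conventionally fixed brains.
3. He should reconstruct vessels solely from the new channel, never using GFAP to bridge breaks.
4. For every probe type, he should compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments of similar caliber and section depth.
5. He should derive a contact distance from the spacing between the label and plainly apposed processes, and keep it for all materials.
6. He should score each rat as 100 × surface area within that distance of GFAP / total vessel surface area.
7. He should rescore using only collagen-positive segments. The difference estimates the bias in his original procedure.

Until then, similar scores do not show that the probes affect vascular wrapping equally.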